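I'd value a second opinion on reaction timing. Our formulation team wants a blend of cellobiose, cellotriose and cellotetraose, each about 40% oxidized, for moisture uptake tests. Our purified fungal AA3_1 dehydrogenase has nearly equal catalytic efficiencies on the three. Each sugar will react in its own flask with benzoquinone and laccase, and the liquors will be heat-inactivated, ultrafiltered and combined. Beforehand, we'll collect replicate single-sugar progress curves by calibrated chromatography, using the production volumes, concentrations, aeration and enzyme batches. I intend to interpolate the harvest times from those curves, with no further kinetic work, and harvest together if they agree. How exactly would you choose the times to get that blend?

Equal catalytic efficiencies do not guarantee equal conversion times, because at preparative concentrations the rates can depend on turnover number, substrate inhibition and product buildup. The progress curves capture those effects directly. Competition among the sugars would undermine predictions for a shared reactor, but each sugar reacts alone in both calibration and production.

Oxygen limitation, benzoquinone recycling, acidification and enzyme decay could all bend the curves. With volumes, concentrations, aeration and enzyme batches matched, they should bend the production curves in the same way. Lactone hydrolysis could complicate product peaks, but calibrated loss of the parent sugar gives conversion regardless of how the product divides between lactone and acid. Further oxidation after blending is unlikely, since heating and ultrafiltration come first.

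That leaves the stop itself. A small analytical sample heats faster than a whole flask, which may keep reacting as it warms. This should be minor if heating is brief relative to the reaction. Ending the calibration runs with the production heat step, and sampling just before and after, would show whether an allowance is needed.

For each sugar, calculate conversion as one minus the remaining concentration divided by the starting concentration, with several samples between roughly 30% and 50%. Interpolate the 40% crossing in each replicate from its neighboring points, average those times, and subtract any measurable heating allowance. Then read off the interval that meets the formulation tolerance, for example 37% to 43%. If the three intervals overlap, harvest together near the middle of the overlap. Otherwise, stop each flask at its own time, and combine the processed liquors in the required proportions.

The plan is very likely to deliver the intended blend, and no further kinetic work is needed.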